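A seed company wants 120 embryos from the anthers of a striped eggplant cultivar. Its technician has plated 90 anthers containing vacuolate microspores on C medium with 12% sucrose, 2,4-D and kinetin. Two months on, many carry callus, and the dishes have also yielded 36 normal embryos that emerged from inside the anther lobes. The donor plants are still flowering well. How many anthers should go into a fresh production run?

Each anther contributes some number of normal embryos, averaging y for a given genotype and medium. Plating N anthers therefore gives about N × y, so N equals the target divided by y. When correctly staged anthers make only callus, y is zero, no N suffices, and a low-sucrose zeatin riboside medium deserves testing. Here, however, C medium already yields embryos well, and the accompanying callus does not alter the count. Thus y = 36/90 = 0.4, and N = 120/0.4 = 300. Keep C medium and plate about 300 anthers, with some spare for variation.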